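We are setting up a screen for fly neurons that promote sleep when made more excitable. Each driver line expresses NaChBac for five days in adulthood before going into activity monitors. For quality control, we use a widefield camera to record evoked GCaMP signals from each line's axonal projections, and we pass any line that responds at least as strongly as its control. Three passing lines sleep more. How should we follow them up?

Begin by establishing which way excitability moved in each line. Your quality check could pass silenced neurons, because calcium in axons and dendrites can recover over several days while spikes remain almost absent. NaChBac does this in Kenyon cells but excites certain other neurons, so no line can vouch for another.

1. Induce each hit and its channel-free control for the full five days.
2. Patch around ten cell bodies per group in vivo, holding near −60 mV.
3. Give one-second injections from −40 to +100 pA in 10 pA increments, adapting the range so controls fire consistently.
4. Graph spike rate against current, and compare peak rate and input resistance. Accept only brief, narrow spikes, logging plateaus beyond 100 ms separately.

For lines you cannot patch, use a microscope that resolves somata and take their mean evoked ΔF/F, leaving unresponsive cells in.

A firing curve above the control's confirms increased excitability. A lower curve means the extra sleep accompanies suppression, and that line needs retesting with a different, similarly verified activator.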